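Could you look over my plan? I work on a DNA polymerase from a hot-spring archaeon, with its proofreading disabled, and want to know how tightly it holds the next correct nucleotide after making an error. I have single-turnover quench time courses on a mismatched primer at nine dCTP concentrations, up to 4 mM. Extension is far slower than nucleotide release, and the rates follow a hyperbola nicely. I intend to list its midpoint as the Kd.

Call that midpoint Km until you have measured binding independently. Even with slow chemistry, it can be roughly four to thirteen times the net Kd, possibly because a second, weakly bound nucleotide speeds incorporation. The evidence comes from one polymerase, so test yours.

Attach a fingers-domain fluorophore that preserves activity and fidelity. Titrate dCTP against a dideoxy-primer complex, starting far below your midpoint. Compare stopped-flow binding with blocked and normal primers, since blocking can alter affinity. Then fit fluorescence and quench data together, adding nucleotide activation only if simpler models fail.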